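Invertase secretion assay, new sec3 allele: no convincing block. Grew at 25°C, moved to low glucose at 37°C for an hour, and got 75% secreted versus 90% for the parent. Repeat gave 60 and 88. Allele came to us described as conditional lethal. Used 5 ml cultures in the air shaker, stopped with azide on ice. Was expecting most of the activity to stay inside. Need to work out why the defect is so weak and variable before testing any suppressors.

My best bet is that invertase got out before the block took hold. A 5 ml culture warms slowly in an air shaker, and I started induction at the same time, so small differences in warming could explain both the weak defect and the scatter.

Next time I'll preshift for 30 minutes in a 37°C shaking water bath in 2% glucose, then wash and induce for an hour in prewarmed 0.1% glucose medium. I'll include the parent, a 25°C set and a tight mutant such as sec6-4, which should retain most of its invertase.

If the block is still weak, I'll check these in order:

1. The assay may be inflating the secreted fraction, especially if sec6-4 also looks leaky. I'll subtract samples taken at the start of induction, since existing external invertase counts as secreted, and stop in ice-cold 10 mM azide plus 10 mM fluoride. Incomplete lysis hides the internal pool, so I'll check that too.
2. The stock may be mixed or reverted, or 37°C may not be its restrictive temperature. I'll test single colonies at 25, 33, 35 and 37°C and confirm the mutation. Some alleles of the lipid-binding protein Boi1 fail at 35°C yet grow at 37°C. That's a long shot for sec3, but I'll assay wherever growth fails most cleanly.
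3. The allele may act slowly or block only partially, despite being lethal. If sec6-4 blocks properly, I'll try preshifts of one and two hours, checking that total invertase still induces.

If invertase remains a poor readout, I'll blot for internal Bgl2 and score suppressors by growth meanwhile.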